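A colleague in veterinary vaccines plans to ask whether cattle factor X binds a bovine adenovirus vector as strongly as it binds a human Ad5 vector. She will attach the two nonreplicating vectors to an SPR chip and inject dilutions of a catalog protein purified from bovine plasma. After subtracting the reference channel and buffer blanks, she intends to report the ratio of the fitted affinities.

The referencing is sound, but the plan assumes that a common reagent treats both surfaces alike. Factor X sourced from plasma can compromise SPR readings on some adenovirus types, and neither an empty channel nor a buffer blank corrects a disturbance confined to one vector. This has been noted only briefly, for species C and one manufacturer's material. Whether it extends to her bovine reagents is for her to check.

I recommend adding a paired run. She should expose some factor X to 125 µM GGACK on ice for 30 minutes to block any factor Xa, one candidate cause, and prepare a control without inhibitor. After separate cold dialysis and fresh absorbance readings at 280 nm, each preparation should be injected several times over newly made surfaces of both vectors.

Reproducible, overlapping curves would support her original plan. Reproducible but different curves wouldn't distinguish a corrected artifact from altered factor X, so the ratio should wait. Erratic curves from both would call for protease, aggregation and surface checks. If the GGACK preparation alone is well behaved, she should calculate both affinities from it.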